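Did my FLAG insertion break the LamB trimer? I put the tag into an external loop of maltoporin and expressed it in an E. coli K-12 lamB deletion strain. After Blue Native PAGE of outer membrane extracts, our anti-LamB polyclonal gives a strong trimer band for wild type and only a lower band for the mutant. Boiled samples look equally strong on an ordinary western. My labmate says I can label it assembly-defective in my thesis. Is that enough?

So far you can only write "trimer not detected." Polyclonals often depend on a few dominant epitopes. Your insertion could remove those exposed on the trimer while leaving others accessible on the smaller form. Boiling erases that distinction.

Check localization by fractionation and protease accessibility, with a periplasmic protein as the protected control, and make sure the mutant dissolves in your detergent.

Then probe twin native blots of one extract with anti-LamB and anti-FLAG. Include wild type, the deletion strain and a working variant tagged elsewhere. Optimize dilutions and exposures afresh. If either antibody finds a specific trimer band, some trimer forms.

Two negative blots still would not settle it, as FLAG may be hidden too. Test growth on maltodextrins, ideally at native expression. In bilayers, gather at least 100 insertions over three or more membranes and look for wild-type steps, using deletion-strain material to control for other porins.

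Your label needs both probes showing only small forms, plus a matching functional defect. Even then, write "impaired assembly or stability."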